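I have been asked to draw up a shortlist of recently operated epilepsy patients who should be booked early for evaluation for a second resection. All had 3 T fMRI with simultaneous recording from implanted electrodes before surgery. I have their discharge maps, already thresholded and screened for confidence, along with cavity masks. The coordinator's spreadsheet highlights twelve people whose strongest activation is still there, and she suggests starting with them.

The essential step is to overlay every significant cluster on the cavity and divide those twelve by whether any was removed. A confident map with no resected cluster suggests a poor outcome, and that supports early review.

If the strongest cluster survived but a weaker one was taken, I will mark the map indeterminate, even when the peak is over 2 cm away. Electrodes reduce signal out to about 1.75 cm, so the weaker cluster may have been the real focus. Such patients often do well, and the spreadsheet could steer them towards a needless surgical work-up. I cannot call them safe either, so their seizures and routine follow-up will decide. The same applies when the cavity cuts into the main cluster and misses its peak by under 2 cm.

Before sending names, I will review each person's other confident maps, try neighbouring thresholds, and see whether the removed clusters lay beside contacts. The supporting evidence is slight and other groups report mixed results, so I will also test the rule on our earlier patients with known outcomes.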